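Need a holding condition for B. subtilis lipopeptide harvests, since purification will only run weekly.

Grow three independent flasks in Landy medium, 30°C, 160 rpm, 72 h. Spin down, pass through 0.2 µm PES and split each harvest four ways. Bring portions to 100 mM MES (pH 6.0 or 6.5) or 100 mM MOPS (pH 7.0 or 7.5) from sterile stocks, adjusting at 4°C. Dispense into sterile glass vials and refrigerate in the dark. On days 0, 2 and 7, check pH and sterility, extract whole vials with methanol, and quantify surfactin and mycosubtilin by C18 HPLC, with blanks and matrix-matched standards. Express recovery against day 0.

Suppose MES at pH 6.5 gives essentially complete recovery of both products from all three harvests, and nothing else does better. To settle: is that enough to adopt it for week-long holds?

The HPLC peaks report how much methanol-extractable surfactin and mycosubtilin each vial contains, so I am wondering whether they could stay constant while product was being lost. Secreted enzymes will pass through the filter, and surfactin's lactone can hydrolyse. However, ring opening changes polarity and normally shifts retention on C18, so degradation should shrink the parent peaks. Medium components are unlikely to replace that signal exactly in three harvests, and the blanks and matrix-matched standards address background and response. MES itself should elute far earlier.

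Next I consider precipitation and sticking to glass, since extracting whole vials would recover material in either state. Surfactin precipitates mainly under more acidic conditions and should be largely ionised at pH 6.5. Mycosubtilin could aggregate in the cold, but aggregated product is still intact and recoverable. I would not read this as a solubility measurement, but your question is whether the harvest survives until purification, and whole-vial extraction answers that without errors from sampling an uneven suspension.

Some product could be lost with the cells or on the PES membrane, but that happens before day 0 and affects yield rather than storage stability. Continued production could conceal breakdown, except that the cells are removed, the vials are cold and sterility is checked. Adjusting at 4°C and monitoring pH deals with the buffers' temperature dependence.

Buffer identity does change along with pH, so I could not say which explains any difference between MES and MOPS. That does not affect the decision, because you would adopt the exact combination tested. Nor does it need to beat the others, since essentially complete recovery leaves nothing useful to gain, and day 7 covers the intended hold.

I would go ahead as planned and adopt 100 mM MES at pH 6.5 for filtered harvests kept refrigerated in glass in the dark. I am fairly confident that the risk of meaningful loss over a week is low.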